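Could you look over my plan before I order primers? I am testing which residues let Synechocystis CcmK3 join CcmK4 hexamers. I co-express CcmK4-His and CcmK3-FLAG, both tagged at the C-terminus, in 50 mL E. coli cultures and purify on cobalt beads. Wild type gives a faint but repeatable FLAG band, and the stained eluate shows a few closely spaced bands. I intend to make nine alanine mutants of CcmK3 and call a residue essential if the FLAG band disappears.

Those calls could label minor contacts as essential, because your construct underreports association and even a modest loss could erase the band. C-terminally tagged CcmK4 appears to be proteolysed, which may explain your extra bands, and its recovery drops when CcmK3 is present. Same-end tagging also weakens the partner signal.

Rebuild the parent with His on the N-terminus of CcmK4, keeping FLAG on the C-terminus of CcmK3. Give each gene its own T7 promoter and terminator, grow at 37°C and induce with 0.2 mM IPTG for three to four hours.

Run the old and new constructs beside a control co-expressing His-tagged and FLAG-tagged CcmK4. The evidence for this arrangement is qualitative, so that comparison will show how much you gain. Expect mostly CcmK4 on the stained gel and a clear FLAG band below the control's intensity. You may see no doublet, since the monomer masses are similar.

Once the bait is intact and abundant, make your nine mutants in that parent. Check bait recovery before scoring any blank lane.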